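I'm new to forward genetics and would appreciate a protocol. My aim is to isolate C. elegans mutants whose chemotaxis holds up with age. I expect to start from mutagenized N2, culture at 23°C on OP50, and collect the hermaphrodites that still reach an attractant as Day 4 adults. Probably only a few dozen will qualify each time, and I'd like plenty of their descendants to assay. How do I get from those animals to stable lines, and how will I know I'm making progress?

Your bottleneck will be breeding from animals whose sperm is running out. The standard answer is to provide young males and shun FUdR because it keeps progeny from hatching. Surprisingly, hermaphrodites that have had a temporary dose produce more offspring from a Day 4 mating than untreated ones do. I would plan around testing that.

First, learn the schedule. Count time from egg preparation, and grow the synchronized worms under your stated conditions. Start 25 µM FUdR at 48 hours and end it at 72 hours by washing them onto drug-free, seeded plates. Day 4 falls six days after the egg preparation. Stick to these values, since other doses, windows and temperatures may or may not give the benefit.

Second, run a small comparison in your starting strain. Handle pulsed and unpulsed worms identically, with food to spare. On Day 4, give each hermaphrodite her own plate and Day 1 males, then tally viable offspring. Check that they look and grow normally, as we can't yet say whether the pulse affects them.

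Third, assay the F2 of your mutagenized animals on Day 4. Leave sodium azide off the assay plates, because you need to breed from the responders.

Fourth, pool the responders and mate them with Day 1 wild-type males. Use their F2 descendants for the next selection, so that recessive mutations can become homozygous again. Repeat the whole cycle a few times.

Finally, start lines from individual worms. Progress means that chemotaxis in the aged population improves between rounds and that these lines keep the trait when retested. The pulsed design can yield such a mutant, though that rests on just one isolate and doesn't show it beats other screening designs.

Before scaling up, return to your comparison. Skip the drug if plain mating is sufficient or equally productive. If you are short of offspring and pulsing clearly helps, make it part of each cycle.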